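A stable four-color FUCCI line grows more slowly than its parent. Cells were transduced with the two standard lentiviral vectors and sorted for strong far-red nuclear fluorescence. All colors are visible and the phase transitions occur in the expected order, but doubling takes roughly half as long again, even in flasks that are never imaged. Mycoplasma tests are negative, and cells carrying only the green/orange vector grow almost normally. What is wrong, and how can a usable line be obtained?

The likeliest cause is the far-red marker, mMaroon1 fused to linker histone H1.0. Stable expression can slow U2OS growth, though other lines may differ, and sorting for bright nuclei selected the highest expressers. The SLBP reporter on the same vector is a less likely contributor.

Delete the fusion, since the other three colors distinguish G1, S and G2. Check your map, excise it with EcoRI, gel-purify and religate the backbone, and sequence the junction. Package this vector and transduce the healthy green/orange cells at an MOI of 0.3 or less. Sort for scorable turquoise, avoiding Geminin-low cells brightest for both Cdt1 and SLBP, which are often quiescent or senescent. Compare growth with the parent over three passages, aiming for a doubling time within about 10%, and freeze early.

If you need a constant nuclear label, replace H1.0 with H2B or a nuclear localization signal. Sorting dim far-red cells avoids cloning, but may not restore growth. Check either against cells lacking the marker.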